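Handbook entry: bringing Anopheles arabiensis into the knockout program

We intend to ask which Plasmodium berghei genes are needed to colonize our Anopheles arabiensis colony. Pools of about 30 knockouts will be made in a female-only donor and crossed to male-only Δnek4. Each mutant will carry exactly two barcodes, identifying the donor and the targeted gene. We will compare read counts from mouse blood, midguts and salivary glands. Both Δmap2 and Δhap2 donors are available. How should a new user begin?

In Anopheles coluzzii, crossing Δmap2 pools to Δnek4 leaves the donor barcode below half of reads and highly variable in oocysts and gland sporozoites, although it is steady in blood. If A. arabiensis behaves likewise, blood checks would approve a donor that later gives unstable counts. Neither donor can be assumed safe in this colony.

1. Start with Δhap2, because it gives a working screen in A. coluzzii. Commit only one pool as a pilot.

2. Start each mutant at 1% or more and minimize mouse passages, so that rare mutants are not lost. Collect baseline blood under drug selection 5–8 days after transfection.

3. Infect mice with two parts pool blood to one part Δnek4 blood. Match both at 6–8% parasitemia so that the volumes reflect parasite numbers.

4. At 3–4% parasitemia, feed four groups of 30–50 mosquitoes. Separate groups reveal scatter.

5. Collect midguts 12 days and glands 21 days after feeding. For every sample, divide donor barcode reads by all barcode reads. This is the decisive check, and two barcodes per mutant should give 50%.

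6. Count oocysts in a few midguts, because losing both barcodes equally leaves the fraction unchanged.

7. If oocysts are abundant but the fraction is low or erratic, replace the donor and retest. If they are sparse, improve the infection and redo the PCR, then replace the clone or donor if trouble continues.

8. Expand when oocysts are abundant and the fraction holds near 50%. Record unchanged genes as unresolved, since the male's copy can rescue them.

A trainee asks, "What actually goes wrong with Δmap2, and would knowing change these steps?"

The cause is unsettled. Loss of map2 might hinder sporozoite development, or that particular line might transmit so poorly that the PCR has too little DNA. The steps hold either way, because they measure both infection and barcode share in our own mosquitoes. Begin with the Δhap2 pilot.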